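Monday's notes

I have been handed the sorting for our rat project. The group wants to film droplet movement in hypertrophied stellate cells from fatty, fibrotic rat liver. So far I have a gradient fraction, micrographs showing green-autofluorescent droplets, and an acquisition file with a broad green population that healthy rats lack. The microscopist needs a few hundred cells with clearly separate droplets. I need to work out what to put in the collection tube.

Most people would first grab the greenest, most granular events, reasoning that more droplets mean more scatter. In mouse preparations, though, the top scatter band yields mainly opaque cells with no discrete droplets. They still fluoresce, so a purity rerun would falsely reassure me.

I will therefore plan on a scatter ceiling. I need side scatter on a linear axis, since a logarithmic one squeezes the bands together. I will read it from the 561 nm laser if I can, keeping out droplet fluorescence excited at 488 nm.

This is untested in rats, so the microscope must decide. After setting my green floor above healthy and dim cells, I will sort medium and high bands separately and classify 100–200 cells each as intact, opaque or non-fluorescent. If the mouse pattern holds, I will put the ceiling where opaque cells take over and keep the medium band.

My provisional expectation is about half intact. I will sort two to three times the requested number, add more for losses, and have the filming done that day.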